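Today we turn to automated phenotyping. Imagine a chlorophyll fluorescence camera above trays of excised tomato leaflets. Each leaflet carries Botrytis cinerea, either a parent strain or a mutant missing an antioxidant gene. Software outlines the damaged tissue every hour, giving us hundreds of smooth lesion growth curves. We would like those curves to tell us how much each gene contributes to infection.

The camera can only measure a difference that the leaf allows to appear. On detached tomato, these mutants may keep pace with their parent while struggling on attached leaves elsewhere. Remember ap1, which was thought normal but is weakened on most hosts tested.

So put whole bean, Nicotiana benthamiana and Arabidopsis plants under the camera too, inoculating all strains together with ungerminated spores. Replicate across three runs, with five plants per host and at least three sites per plant and strain. Choose one frame between 48 and 60 hours. Subtract the droplet footprint, divide by the parent's mean for that host and run, and count failed infections as well. Fit strain, host and strain × host, respecting plant and run.

Now, is the oxidative burst responsible? Image Arabidopsis with impaired RBOHD activation. Because the parent gains a little too, divide mutant/parent there by mutant/parent on normal plants. A confidence interval above one indicates preferential rescue, provided the mutants are otherwise fit.

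A weaker tomato burst remains a guess. Image attached tomato as well before blaming the species.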